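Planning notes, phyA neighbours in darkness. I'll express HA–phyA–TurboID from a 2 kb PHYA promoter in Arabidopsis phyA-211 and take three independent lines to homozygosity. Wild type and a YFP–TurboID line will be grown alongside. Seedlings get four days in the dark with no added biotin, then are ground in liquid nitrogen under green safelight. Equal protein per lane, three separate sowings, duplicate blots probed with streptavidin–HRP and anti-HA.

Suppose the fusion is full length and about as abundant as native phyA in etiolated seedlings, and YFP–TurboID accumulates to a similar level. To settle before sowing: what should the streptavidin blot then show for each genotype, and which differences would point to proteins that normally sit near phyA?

Let's follow one fusion molecule. It is made in a dark seedling, binds its chromophore and sits in the cytosol as a stable Pr dimer. Any light used to trigger germination is long past by day four. Meanwhile, TurboID draws on the seedling's own biotin. Labelling is slower than with feeding, but we have days to accumulate it on the fusion and its neighbours.

Could the tag or all that biotinylation leave us studying a broken photoreceptor? To mislead us, it would have to change the company Pr keeps in darkness, where phyA isn't signalling anyway. PhyA generally tolerates C-terminal fusions, ours is full length at native abundance, and labelling is modest, so that seems unlikely. We can confirm normal etiolation and rescue of phyA-211 on a sibling plate in far-red light.

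Then our molecule meets the safelight. Even green light makes a little Pfr, but a minute or two before freezing adds almost nothing to days of dark labelling. Denaturing extraction prevents further labelling on thawing.

So we expect wild type to show a few endogenous biotinylated proteins, chiefly at roughly 30–35 and 75–80 kDa, shared by every lane. YFP–TurboID should add a self-labelled band near 65 kDa and a smear of bystanders. The phyA lines should add a strong band near 160 kDa, matching anti-HA, plus weaker labelling of other proteins. Candidate neighbours are bands that recur in all three lines, are absent from wild type and are absent or clearly weaker with YFP–TurboID. We set aside HA-reactive fragments, remembering that fragments can also lose the tag. Much of the pattern will be shared because both enzymes sample the cytosol, and mass spectrometry will be needed to identify the phyA-enriched bands.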